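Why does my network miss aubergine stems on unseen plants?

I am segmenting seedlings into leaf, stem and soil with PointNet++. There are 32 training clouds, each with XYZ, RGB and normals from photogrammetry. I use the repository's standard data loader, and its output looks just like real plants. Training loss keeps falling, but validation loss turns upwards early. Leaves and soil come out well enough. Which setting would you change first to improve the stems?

Best answer: I would raise the coordinate jitter until the output stops looking like real plants. With 32 examples, your network is probably remembering where things are, and realistic noise barely disturbs that. Noise of around 4-11% of plant height wrecks organ outlines but leaves colour and normals to learn from. That explanation is a guess, but the gain can be on the order of 0.15 in stem F1.

Normalise height to one and get the normals from the clean geometry. On every training load, apply `xyz_aug = xyz + sigma * np.random.randn(*xyz.shape)`. Leave the other channels, the labels and all evaluation data alone. Remove any clip in the loader, or it will silently cap your noise.

Sweep sigma over 0, 0.02, 0.04, 0.08 and 0.12, and further if scores keep improving. Choose from the flat top of the validation stem F1 curve, averaged across seeds, because the class mean dilutes the effect. Support comes from limited data, so verify on untouched plants. If you drop to XYZ alone or recompute normals afterwards, strong noise may hurt.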